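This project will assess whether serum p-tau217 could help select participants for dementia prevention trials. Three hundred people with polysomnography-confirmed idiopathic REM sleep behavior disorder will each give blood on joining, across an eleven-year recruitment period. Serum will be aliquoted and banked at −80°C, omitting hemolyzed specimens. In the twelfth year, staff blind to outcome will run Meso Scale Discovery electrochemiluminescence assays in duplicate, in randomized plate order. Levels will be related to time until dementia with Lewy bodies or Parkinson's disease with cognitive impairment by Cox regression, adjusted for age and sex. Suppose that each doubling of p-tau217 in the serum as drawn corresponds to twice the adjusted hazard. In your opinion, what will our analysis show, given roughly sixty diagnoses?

The earliest sera will have been frozen about a decade longer than the latest, and their donors will also have the longest follow-up. Could storage drift therefore distort the association? It would have to be large relative to differences between people, or recruitment date would have to track underlying risk. Neither is likely here. Tau keeps well in unthawed aliquots at −80°C, and even a 10–20% drift would be small beside the severalfold range among participants. Cox regression also compares people still at risk at the same time since sampling, so longer observation does not itself give early recruits a higher hazard. Randomized plate order keeps assay batch separate from sample age.

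Your analysis should show a clear positive association, with an adjusted hazard ratio near 2 per doubling, perhaps slightly reduced by ordinary measurement error. Assuming a standard deviation of about 0.8 doublings, sixty diagnoses would give a 95% confidence interval of roughly 1.5 to 2.8. That would support using serum p-tau217 to enrich prevention trials for people at higher risk.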